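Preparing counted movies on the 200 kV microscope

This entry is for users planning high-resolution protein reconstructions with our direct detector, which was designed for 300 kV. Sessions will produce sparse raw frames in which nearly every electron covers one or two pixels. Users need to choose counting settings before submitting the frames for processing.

1. Gain-correct, threshold and group adjoining pixels, so that each electron is counted once.
2. Consider event size, because at reduced voltage centroids can lose resolution for events reaching five pixels or more. Where those are common, distributing each one's count evenly over its pixels can help. Our events almost all occupy one or two pixels, leaving too few large ones to affect the map.
3. Select ordinary sub-pixel centroid counting, which suits such compact events, and continue to motion correction as usual.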